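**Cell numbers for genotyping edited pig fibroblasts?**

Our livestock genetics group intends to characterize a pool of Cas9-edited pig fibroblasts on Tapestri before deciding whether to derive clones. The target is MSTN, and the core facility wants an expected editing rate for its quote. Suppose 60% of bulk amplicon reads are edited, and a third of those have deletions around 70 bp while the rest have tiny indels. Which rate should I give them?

**Accepted answer:** Give them 40% provisionally, and ask for a pilot. That is the share of all your reads with small indels. It's an uncalibrated starting value that writes off every long deletion, so the quote may come out generous.

The reason to hold back from 60% comes from primary human T cells. At a PDCD1 site where long deletions are frequent, Tapestri calls substantially fewer alleles edited than bulk does, and deletions upward of about 40 bp turn up less often. That isn't established for pig MSTN, but your reads would carry the same warning sign.

Have one batch of edited fibroblasts sequenced both ways, then lay the two indel-length histograms over each other, using all alleles as the denominator. Look for a single-cell deficit that is restricted to long deletions and larger than the variation between replicates. A low Tapestri number by itself is no reason to abandon cloning.

If the plots match, have the quote revised to 60%. If that deficit appears, have the core use the pilot's single-cell rate.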